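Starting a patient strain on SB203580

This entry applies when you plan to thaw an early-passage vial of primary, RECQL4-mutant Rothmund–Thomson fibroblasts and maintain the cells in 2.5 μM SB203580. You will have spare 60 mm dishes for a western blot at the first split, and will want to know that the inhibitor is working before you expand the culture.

Judge the treatment by loss of activated MK2, because phospho-HSP27 stays high in these cells even when the drug works.

1. Feed drug and DMSO dishes daily and harvest them cycling, so they are comparable.
2. Probe total MK2. Without a control doublet, the result is inconclusive.
3. Check that anisomycin (30 μM, 45 minutes) boosts the upper band and phosphatase erases it, since isoforms can look similar.
4. Read loss of only that band as drug action, which may be partial. If it remains, recheck stock and dosing.
5. Stay at 2.5 μM, because more risks inhibiting JNK.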